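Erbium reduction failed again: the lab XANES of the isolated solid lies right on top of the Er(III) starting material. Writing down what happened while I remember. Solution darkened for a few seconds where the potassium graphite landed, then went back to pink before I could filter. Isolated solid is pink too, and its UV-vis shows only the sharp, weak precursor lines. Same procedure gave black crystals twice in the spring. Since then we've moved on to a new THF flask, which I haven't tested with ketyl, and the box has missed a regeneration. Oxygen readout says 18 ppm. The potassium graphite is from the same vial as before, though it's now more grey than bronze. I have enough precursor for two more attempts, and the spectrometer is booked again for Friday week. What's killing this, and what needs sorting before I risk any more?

My best bet is spent potassium graphite, with wet THF finishing off whatever Er(II) forms. KC8 should be bronze, so grey means much of it is dead, probably from the box atmosphere. The brief darkening suggests some reduction followed by quenching. Colour and UV-vis both say I recovered Er(III), so the XANES isn't the problem.

The box comes first. I'll check the gloves and seals, regenerate, and get oxygen and water to about 1 ppm or less before opening anything fresh. Then I'll make or borrow uniformly bronze KC8. The THF must hold purple with a drop or two of ketyl solution. If it fails, I'll redistil from sodium/benzophenone, degas, and store it over activated sieves for two or three days. Glassware and filters get dried overnight at 150 °C.

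Once everything passes, I'll try half of one remaining portion with about 1.5 equivalents of KC8, chilling solvent, glassware and filter to −35 °C and filtering within a minute or two. If the colour still fades, I'll check the precursor and any chelator for moisture before using more.

I'll run UV-vis immediately for the broad, intense Er(II) bands, since the edge may barely shift even on success, and keep the crystals cold. If the box isn't clean by early next week, I'll move the booking.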